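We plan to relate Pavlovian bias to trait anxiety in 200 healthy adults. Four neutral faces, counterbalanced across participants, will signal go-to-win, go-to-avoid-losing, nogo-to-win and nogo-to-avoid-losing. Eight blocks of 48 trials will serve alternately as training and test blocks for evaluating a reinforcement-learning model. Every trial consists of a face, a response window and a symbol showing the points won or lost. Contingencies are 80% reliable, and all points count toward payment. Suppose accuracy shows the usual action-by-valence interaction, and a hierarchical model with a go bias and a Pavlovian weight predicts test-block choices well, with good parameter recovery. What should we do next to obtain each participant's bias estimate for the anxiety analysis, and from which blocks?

Each participant contributes 384 trials, or 96 per face, and the same four faces keep their meanings throughout. The blocks alternate between training and test, but every trial ends with feedback and every point counts toward payment. From the participant's side, this is one continuous learning task, and the split exists only in the analysis.

If test blocks withheld outcomes or incentives, they might measure a different expression of bias, and pooling would be questionable. Neither happens here. Learning continues through them, so the model's values must update on every trial and carry across block boundaries.

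Reusing the test choices might look like double dipping. However, they were held out to evaluate prediction, and that job is finished. Anxiety played no part in choosing the model, so refitting does not favor any particular association with it. Keeping only half the choices would sacrifice precision, and using only test blocks would drop the earliest choices, when instrumental knowledge is weak and bias can be especially visible.

The faces could carry some emotional value for anxious people, but counterbalancing keeps particular identities from lining up with conditions. A general tendency to press is covered by the go bias. Trade-offs between the Pavlovian weight and other parameters would matter more, although good recovery argues against a serious problem, and the accuracy interaction indicates that there is a behavioral effect to explain.

What remains is uncertainty in the individual weights. Hierarchical estimates shrink toward the group mean, more strongly for less informative participants, so treating them as exact scores can misstate the association and its precision. Estimating the anxiety slope within the hierarchy handles this directly.

I would now refit the validated model to all eight blocks in their original order, with every choice contributing to the likelihood, and take each participant's posterior Pavlovian weight as the bias estimate. Standardized trait anxiety would enter that fit as a predictor of the weight, with its slope serving as the test, without a second correlation on the extracted scores. My one check would be that the final fit converges. I am confident that using all eight blocks is appropriate.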